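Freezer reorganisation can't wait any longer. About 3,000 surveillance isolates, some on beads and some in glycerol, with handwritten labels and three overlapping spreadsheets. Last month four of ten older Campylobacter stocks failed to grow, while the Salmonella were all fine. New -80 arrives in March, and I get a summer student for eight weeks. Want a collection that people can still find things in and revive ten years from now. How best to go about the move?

I'd build one inventory before March, then move everything box by box, regrowing only what is at risk. Eight weeks won't cover reculturing 3,000 isolates.

1. Merge the spreadsheets into one backed-up database, keeping the originals. Give each isolate a permanent number, retain its old names, and decide what to discard.
2. Order racks, barcoded cryovials and labels that stick to frozen tubes. Run the new freezer for several days and test its remote alarm.
3. Have the student photograph, relabel and record the position of about 120 vials daily, working on dry ice. That takes five weeks, leaving time for training and mysteries.
4. Rescue the Campylobacter yourself, irreplaceable and oldest first, since it tolerates storage and warming poorly. Use nonselective blood agar, microaerobically at 37°C for two to five days, with a control strain. For failures, try Bolton broth without antibiotics, then ask whether your reference laboratory holds a copy.
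5. Confirm identity and freeze heavy suspensions of fresh growth in Brucella broth with 15 to 20% glycerol. Make a working vial and a master, stored in separate freezers.
6. Move the Salmonella as they are, checking a few per box.

Beads and glycerol can both stay, provided people take a bead or scrape without thawing. Each year, audit some positions and revive about 20 Campylobacter, restocking if recovery declines.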